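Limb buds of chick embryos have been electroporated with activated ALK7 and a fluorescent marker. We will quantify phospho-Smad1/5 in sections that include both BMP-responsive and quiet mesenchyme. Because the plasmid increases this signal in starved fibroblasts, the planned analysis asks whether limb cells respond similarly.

We will score loss of existing signal in BMP-responsive regions separately from gain in quiet regions, comparing marked cells with unmarked neighbors. Testing only for an increase would be inadequate, because excess ALK7 may sequester shared type II receptors and drive staining below normal. Starved fibroblasts have too little baseline to reveal this.

If staining falls, we will co-express ACVR2B and include an ACVR2B-only control. Recovery or overshoot specific to the combination will support titration, although stronger ALK7 activity will remain an alternative explanation.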